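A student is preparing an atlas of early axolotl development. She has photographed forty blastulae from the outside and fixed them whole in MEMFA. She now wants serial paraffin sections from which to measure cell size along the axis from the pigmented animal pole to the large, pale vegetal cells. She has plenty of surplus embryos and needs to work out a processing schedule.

The schedule follows from what a section needs.

1. Cells survive the knife where wax supports them.
2. Wax mixes well with xylene but poorly with alcohol, so xylene must first replace the alcohol throughout.
3. Diffusion time scales as distance squared divided by the diffusion coefficient. Diameter alone therefore cannot set the clearing time, because the material matters too.
4. If packed yolk slows exchange, a 30-minute clearing leaves alcohol inside, and a short wax bath cannot compensate. The resulting crumbling is easily blamed on xylene brittleness.

Yolk therefore argues for longer clearing. She should use 70% ethanol for 24 hours, absolute ethanol and absolute isopropanol for one hour each, and **pure xylene for 12–16 hours** at room temperature. She should then infiltrate with paraffin at 65°C for one hour, embed, and cut at 8–10 μm.

Slow exchange is an untested explanation, and the benefit is reported only qualitatively, in Xenopus. For axolotl, she should first split her surplus embryos, vary only the clearing time, and compare the fraction of intact sections per embryo.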